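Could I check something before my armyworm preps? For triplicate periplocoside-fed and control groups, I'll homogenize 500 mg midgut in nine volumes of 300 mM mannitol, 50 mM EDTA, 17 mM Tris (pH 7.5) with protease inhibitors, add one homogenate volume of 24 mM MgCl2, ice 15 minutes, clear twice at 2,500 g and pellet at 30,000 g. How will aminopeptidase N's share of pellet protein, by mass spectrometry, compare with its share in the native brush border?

As written, aminopeptidase N will make up a considerably smaller share of your pellet protein than of the native brush border, because this buffer will stop the magnesium step from working.

The method relies on roughly 10 mM free magnesium to aggregate basolateral and internal membranes so that they come down at low speed, while brush border vesicles stay suspended. So is there enough magnesium here? Your 500 mg of tissue gets about 4.5 mL of buffer, containing 225 µmol of EDTA. Adding about 5 mL of 24 mM MgCl2 supplies 120 µmol of magnesium. That makes roughly 22 mM EDTA against 12 mM magnesium in the mixture. EDTA binds magnesium tightly, one to one, at pH 7.5, so with nearly a twofold excess, free magnesium will be down in the micromolar range.

The 2,500 g spins will still remove nuclei and debris, but much of the mitochondrial, endoplasmic reticulum and basolateral material will stay in suspension and join the brush border at 30,000 g. You'll get a respectable-looking pellet of mixed membranes. Aminopeptidase N will be there, diluted by all that other protein, probably severalfold as a rough guess. EDTA may also strip its catalytic zinc, which would affect an activity assay, though not its detection by mass spectrometry.

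Both groups would share the problem, but you'd be comparing crude membranes, and a treatment effect on other organelles could shift the apparent aminopeptidase share.

I'd check whether that line is a copying error, since the usual buffer contains 5 mM EGTA, which binds magnesium only weakly. Switch to that and keep the 24 mM MgCl2. Then run one trial prep and confirm that aminopeptidase specific activity is enriched severalfold over the homogenate before committing your treated larvae.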